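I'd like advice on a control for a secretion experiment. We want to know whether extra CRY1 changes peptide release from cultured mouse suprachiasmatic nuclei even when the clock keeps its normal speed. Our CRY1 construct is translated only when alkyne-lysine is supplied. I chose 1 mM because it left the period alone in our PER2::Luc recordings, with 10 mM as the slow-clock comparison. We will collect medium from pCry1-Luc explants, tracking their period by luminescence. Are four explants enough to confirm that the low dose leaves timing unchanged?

Four are too few, and I would expect 1 mM to slow these explants by nearly an hour. You chose that dose in tissue where PER2, which binds CRY1, is fused to luciferase. pCry1-Luc tissue has native PER2 and appears more responsive, so your control could itself become a slow-clock condition.

Start by adding 0.7–1 h to each earlier effect, which roughly doubles the prediction at 10 mM. Then test 1 mM properly before collecting any medium. Two comparisons with vehicle at 80% power need about 19 × (SD/effect)² + 1 explants each. A cautious effect of 0.6 h and an SD of 0.5 h give 15. Prepare a quarter more at 10 mM, where some rhythms may fade, and pilot 5 mM as a fallback. To find a dose that spares period, explore below 1 mM and verify that CRY1 is still induced.

The evidence for this line difference is limited, and the fusion is only its suspected cause. A pilot of both lines with one virus batch will check it.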